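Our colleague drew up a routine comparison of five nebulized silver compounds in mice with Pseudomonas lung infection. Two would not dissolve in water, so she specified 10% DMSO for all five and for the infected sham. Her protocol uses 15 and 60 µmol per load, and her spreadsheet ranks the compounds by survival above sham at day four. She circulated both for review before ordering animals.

A quick ranking from this design could put an effective compound last and label its best dose harmful. Soluble silver compounds can apparently lose most or all of their high-dose protection in DMSO, even to the point of a reversed dose response. Her sham measures only what the solvent does without drug.

She should give the three soluble compounds in water and reserve DMSO, at the lowest shared percentage that works, for the remaining two. Both vehicles need concurrent infected shams. DMSO versions of the soluble compounds belong in the protocol as bridging arms, at both doses if possible and at 60 µmol if numbers are tight.

The spreadsheet should subtract each arm's own sham, then report DMSO benefit minus water benefit at each bridged dose, with a confidence interval. Matching sham survival is no reason to skip this. If the bridges show a difference, she should produce a separate ranking for each vehicle. Support for the effect is still limited, and these arms will let her check it in her series.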